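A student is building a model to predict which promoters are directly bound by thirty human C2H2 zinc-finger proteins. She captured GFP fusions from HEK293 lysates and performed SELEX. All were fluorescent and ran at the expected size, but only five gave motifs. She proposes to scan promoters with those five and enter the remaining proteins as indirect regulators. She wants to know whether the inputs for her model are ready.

A model built now would probably mislabel many true DNA binders as indirect regulators and omit their targets.

**1. Why do the twenty-five negatives say so little?**

Lysate yields motifs for only about one such protein in six, even though it comes from the native host. Fluorescence and a correct band detect expression, and they look much the same whether selection succeeds or fails.

**2. What should she do before scanning promoters?**

She should reclone the missing proteins into an SP6 vector with N-terminal eGFP, express them by coupled transcription-translation in wheat germ extract and repeat SELEX. Wheat germ succeeds for roughly half of such proteins overall. The advantage is approximate and its cause unknown, so she should run some matched lysate samples and known binders alongside.

**3. Which results belong in the model?**

She should use motifs confirmed by an independent assay or, failing that, a replicate. Her original five qualify on the same terms, since source mainly affects whether a motif appears. Proteins that still fail should be marked unresolved, although some may truly lack sequence specificity.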